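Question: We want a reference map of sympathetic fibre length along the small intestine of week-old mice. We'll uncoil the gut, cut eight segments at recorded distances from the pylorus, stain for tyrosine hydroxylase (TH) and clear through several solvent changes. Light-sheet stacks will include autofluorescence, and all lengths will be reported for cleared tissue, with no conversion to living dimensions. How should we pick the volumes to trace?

Best answer: Solvent shrinkage is the usual objection, but you aren't claiming living dimensions. What catches my attention is that a structure made of layers gets stretched and repeatedly bathed before anyone maps it. Traction and flow move poorly secured material, so the final pattern partly records the handling. When molten agar is poured over bacterial spots, some antimicrobials give streaks far from their source, probably because the flow drags them there.

On your specimens the outer muscle can peel off, carrying away the dense myenteric plexus. Fibre length then comes out too low, and a stretch that was awkward to uncoil could enter your map as a naturally sparse zone. You may see nothing by eye and very little in individual micrographs.

Start by rendering each entire segment as a 3D surface in both channels. Turn it through a full circle, watching for ledges where muscle stops, and check uncertain ones in slices. Trace only where the myenteric and submucosal plexuses are both complete. Faint staining within intact layers stays in, while a position with no intact wall becomes missing data. Finally, omit mucosa and lumen, and with TH visible remove the bright bundles entering from the mesentery. Identify them by their route, since a brightness cutoff could erase plexus too.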